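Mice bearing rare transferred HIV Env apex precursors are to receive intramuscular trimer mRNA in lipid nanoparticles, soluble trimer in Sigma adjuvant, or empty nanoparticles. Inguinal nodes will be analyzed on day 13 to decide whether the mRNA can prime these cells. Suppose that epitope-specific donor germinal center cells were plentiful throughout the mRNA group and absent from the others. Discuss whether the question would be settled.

Model answer: Unlike preparations share one test condition, which can conceal the ability of any that it suits badly. Certain Aspergillus mutants similarly look almost sterile on the taped plates where normal strains fruit, probably because they need different aeration. The protein may well be underrated here, since it barely primes rare precursors intramuscularly but can do so intraperitoneally.

For that to corrupt the conclusion, however, the conclusion must depend on the protein's score. The stated question concerns only the mRNA, and is answered by its contrast with empty particles. Even a strong protein response would leave that contrast intact. The design needs no further group, and the result would establish that intramuscular mRNA primes these precursors.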